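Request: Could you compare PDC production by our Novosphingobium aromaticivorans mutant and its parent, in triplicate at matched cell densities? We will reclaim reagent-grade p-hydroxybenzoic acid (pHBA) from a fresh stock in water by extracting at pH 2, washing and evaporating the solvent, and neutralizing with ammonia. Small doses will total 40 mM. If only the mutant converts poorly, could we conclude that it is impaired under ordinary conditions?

Reply: Unequal inocula would be the usual objection, but you are matching densities. Your preparation does resemble one that overloads cells with salt, because every acid extracted takes up base. With poplar liquor, it can bring four ammonium ions per pHBA, probably through accompanying acids, and a merely salt-sensitive mutant could look defective.

That requires other acids to extract, and your stock contains only pHBA. It will take one equivalent of ammonia, contributing 40 mM, just as a standard feed would.

So yes, that result would show impaired conversion under ordinary conditions, though it wouldn't identify the affected step. Prepare the feed as described, and we will run both strains together.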